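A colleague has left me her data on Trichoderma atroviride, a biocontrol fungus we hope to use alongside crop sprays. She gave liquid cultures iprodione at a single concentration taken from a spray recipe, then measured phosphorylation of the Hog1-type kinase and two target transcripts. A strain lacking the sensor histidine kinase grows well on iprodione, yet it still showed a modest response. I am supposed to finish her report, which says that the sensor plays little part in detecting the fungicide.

Results like these can arise when a drug acts through its sensor at low concentrations but finds another way into the pathway when present in great excess. The mutant can still grow, because resistance and acute signaling are separable. A spray recipe tells me nothing about where her dose sits for this fungus, so the conclusion has to wait.

I will measure the wild-type IC90, the concentration that reduces growth by 90%, and divide her dose by it. Then I will treat both strains with vehicle and about 1, 10 and 100 times the IC90, as solubility allows, keeping her medium, culture age and timing. For both readouts, I will compare each strain with its own vehicle and with untreated wild type.

The lowest doses that clearly activate wild type settle the matter. If the mutant is flat there but still responds to osmotic shock, I will report sensor dependence over that range. If it responds like wild type there, her reading stands. I cannot assume that a boundary seen with another fungicide or species applies here.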